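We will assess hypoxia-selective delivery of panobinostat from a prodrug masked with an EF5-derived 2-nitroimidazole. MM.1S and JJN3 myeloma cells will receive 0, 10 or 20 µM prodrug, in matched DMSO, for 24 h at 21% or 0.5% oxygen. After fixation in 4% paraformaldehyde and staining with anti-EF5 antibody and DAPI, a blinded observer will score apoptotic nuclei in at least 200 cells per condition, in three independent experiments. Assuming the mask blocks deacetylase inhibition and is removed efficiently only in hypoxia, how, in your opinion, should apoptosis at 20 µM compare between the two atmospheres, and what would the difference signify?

A 2-nitroimidazole accepts an electron from cellular reductases to form a radical anion. In air, oxygen takes that electron back and restores the intact prodrug. At low oxygen, reduction continues towards the hydroxylamine, which fragments to release panobinostat and leaves a reactive remnant that binds cellular macromolecules. The anti-EF5 antibody detects those adducts, while the freed drug inhibits deacetylases and drives apoptosis.

Because the remnant also forms only in hypoxia, it is reasonable to ask whether it could account for the killing. The doses make that unlikely. EF5 is routinely used as a hypoxia marker at around 100 µM or more with little toxicity, and substantial hypoxic killing by simple 2-nitroimidazoles generally needs high micromolar to millimolar concentrations. Here the mask cannot exceed 20 µM. Panobinostat, by contrast, kills myeloma cells at roughly tens of nanomolar, so releasing even 1% of the dose would give about 200 nM, already well into the active range. Each remnant comes with a molecule of a drug that is orders of magnitude more potent, so the mask should contribute little.

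On your assumptions, apoptosis at 20 µM should be clearly higher at 0.5% oxygen than at 21% in both lines. Hypoxic cultures should show many more condensed or fragmented nuclei, along with strong EF5 staining, while cultures in air should stain weakly and stay much closer to their vehicle controls. The size of the effect may differ between MM.1S and JJN3 with their reductase activity and drug sensitivity.

Compare each treated culture with the DMSO control from the same atmosphere, which accounts for any death from hypoxia itself, and use the three experiments as your replicates. A larger increase over vehicle at 0.5% oxygen would signify hypoxia-selective unmasking of the prodrug and delivery of enough active panobinostat to kill the cells.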